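A hurried reader sees two extra bands on a PCR gel and announces two new splice isoforms. Yet when a long and a short isoform are amplified together, their strands can pair into looped hybrids that run above both true products. The extra species arose in the tube.

Similarly, returning copper and zinc to the enzyme SOD1 can oxidize its free cysteines. The preparation may then fail to aggregate, possibly because of that oxidation, while the metals get all the credit. The mechanisms differ, but each procedure makes something that is mistaken for the material under study.

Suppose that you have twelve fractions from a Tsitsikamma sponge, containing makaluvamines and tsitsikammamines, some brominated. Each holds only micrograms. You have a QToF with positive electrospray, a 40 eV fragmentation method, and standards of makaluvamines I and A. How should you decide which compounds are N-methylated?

Fragmentation is also a reaction, and so may produce pieces that the original molecule never contained.

| Case | Active step | Unplanned product | False inference |
|---|---|---|---|
| PCR | Melting and annealing | Looped hybrid | New isoform |
| SOD1 | Adding copper | Oxidized protein | Only metal content changed |
| Alkaloids | Collisions | Newly formed •CH₃ or CH₄ | Methyl group present |

The last row is known from observation. Methyl-free pyrroloiminoquinones can lose both pieces at 40 eV, apparently because the core rearranges, so counting these losses overcalls N-methylation. Unlike a hybrid band, which sequencing exposes, the lost piece has no distinguishing signature. Use the rest of the molecule.

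- Measure mass bias with your standards, and identify each class.
- Seek an extra 14.0157 Da in precursor and core fragments. The makaluvamine core moves from 188.0818 to 202.0975, and a tsitsikammamine fragment from about 145.03 to 159.05.
- Allow 77.9105 Da per retained bromine, and consider other sites for the extra carbon.
- Confirm that your rule separates I from A, then assign "putative N-methyl" only where formula and shifts agree or a reference spectrum matches.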